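Dear colleague,

A radiographer might reasonably expect software that measures iodine to measure calcium too. But its body-size correction is scaled to iodine, whose X-ray signature varies more, so calcium is overcorrected and its concentration comes out wrong.

Soil biologists meet this when they water natural soil by a percentage devised for an artificial mix. Finer pores withhold the water, and their earthworms go short. Each rule has its original material built into it. Now consider your plan.

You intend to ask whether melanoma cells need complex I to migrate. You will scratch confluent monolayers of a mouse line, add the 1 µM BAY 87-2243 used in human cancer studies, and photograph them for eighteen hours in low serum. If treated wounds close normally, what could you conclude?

You could conclude very little, because your dose was fitted elsewhere and brings an assumed sensitivity with it. Human cells are your iodine and your artificial soil. The mouse cells may keep most of their complex I activity, and you could dismiss a requirement you never tested.

These doses transfer poorly. Mouse melanoma can take around 20 µM for full blockade, perhaps because the binding pocket differs, though that is unproven. Before scratching anything, titrate at least that high and find the lowest concentration that removes FCCP-uncoupled respiration above the rotenone/antimycin A baseline. If the number alarms you, grow complex I knockouts in it for three days with pyruvate and uridine. Accept it if they grow as well as with vehicle.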